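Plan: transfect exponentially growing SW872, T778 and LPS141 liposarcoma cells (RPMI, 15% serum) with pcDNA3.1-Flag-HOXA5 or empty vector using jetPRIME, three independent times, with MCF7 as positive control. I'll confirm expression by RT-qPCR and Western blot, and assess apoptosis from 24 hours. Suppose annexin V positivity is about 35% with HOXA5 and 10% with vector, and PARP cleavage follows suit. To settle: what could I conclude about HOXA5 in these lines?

A cell in this experiment first meets polymer-DNA complexes, takes them up over a few hours and experiences some membrane stress and foreign-DNA sensing. That alone can kill, but it remains in rich medium, and its vector-treated counterpart receives the same insult. Delivery toxicity would have to be several times greater for one plasmid to explain 35% against 10%, which is unlikely with comparable preparations and equal DNA amounts.

Over the following hours, HOXA5 accumulates and enters the nucleus. By 24 hours there has been time for altered transcription and caspase activation, so the cell is measured in the state of interest. The dose is probably well above normal, however, and an empty vector does not mimic that burden. This limits the claim to forced expression.

At harvest, a dying cell may already be floating, while an attached one undergoes detachment, spinning and a wait in binding buffer. Discarding floaters would understate death, and rough handling could add annexin staining. Handling is shared by both arms, though, and a brief membrane injury would not readily explain the matching PARP cleavage, which reports caspase activity.

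The supported conclusion is that HOXA5 overexpression induces apoptosis, with caspase activation, in each line showing this pattern. The excess is about 25 percentage points across the culture, and probably greater among cells that actually received plasmid. Floating and attached cells should be pooled for both assays. The result does not establish p53 dependence or show that endogenous HOXA5 normally suppresses these tumours.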